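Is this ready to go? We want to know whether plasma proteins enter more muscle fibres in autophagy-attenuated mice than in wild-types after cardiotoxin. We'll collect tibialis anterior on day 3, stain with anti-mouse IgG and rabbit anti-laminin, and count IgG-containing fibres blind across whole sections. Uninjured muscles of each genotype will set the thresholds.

The usual worry is that anti-mouse IgG will also detect your other primary antibody, but yours is raised in rabbit.

A subtler issue is that one marker will select everything you count, in a mutant where it can label more than one population. That causes trouble when the total is given the name of just one of them. In muscle like yours, IgG can enter both necrotic fibres and a broad zone of normal-looking ones that internalise dystrophin but apparently live. Anyone measuring death must score the latter as leaky and check them later.

Your question, however, is whether plasma protein gets in. IgG is a plasma protein, and a fibre containing it belongs in your count whether it goes on to die or recover. Dividing the positives by fate couldn't change your total.

Run it as written, and compare the percentage of IgG-containing fibres between genotypes, treating each mouse as one replicate.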